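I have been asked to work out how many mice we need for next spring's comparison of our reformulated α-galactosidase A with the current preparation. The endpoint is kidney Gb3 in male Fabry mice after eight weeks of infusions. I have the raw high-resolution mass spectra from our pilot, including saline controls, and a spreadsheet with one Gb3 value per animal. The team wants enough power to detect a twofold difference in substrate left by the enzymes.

Before I calculate anything, which quantity would differ twofold? In these kidneys, Gb3 with one or two extra ceramide hydroxyls barely responds to enzyme and holds the total at roughly half of saline. If the preparations left 10% and 20% of the responsive material, totals would read 55% and 60%. I would be planning around a difference that the total cannot show.

So I need the spectra. I will fix one species list covering saline and treated samples, quantify against the internal standard, normalize to protein, and sum the zero-, one- and two-hydroxyl classes for each mouse.

The primary endpoint will be the ratio of geometric means for non-hydroxylated Gb3, with its confidence interval. For 80% power at a two-sided 5% level, I need about 16s²/(ln 2)² mice per group, plus one or two for small samples. Here s is the within-group standard deviation of that sum's natural logarithm.

The hydroxylated classes will be reported separately. The gain in discrimination is still only an arithmetic expectation, so I will check that they stay near saline in our pilot.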